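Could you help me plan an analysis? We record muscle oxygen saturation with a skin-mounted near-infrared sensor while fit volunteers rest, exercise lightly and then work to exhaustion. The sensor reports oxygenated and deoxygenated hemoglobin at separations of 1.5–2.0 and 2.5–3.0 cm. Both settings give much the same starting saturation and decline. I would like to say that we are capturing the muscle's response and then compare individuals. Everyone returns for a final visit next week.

Use that visit to measure the fat beneath the sensor, because your interpretation depends on it more than on the matching readings.

Your sensor works from how steeply light fades with distance. Thin absorbers such as pigment dim the detectors about equally and largely drop out. A fat layer only millimetres thick, however, forms part of the tissue that both pairs sample. It resembles muscle in resting saturation but responds less to exercise, so it can shrink both declines by similar amounts.

1. Measure adipose thickness at the exact sensor position in every volunteer, including the leanest. Use ultrasound, or halve a caliper skinfold for an approximation.
2. For each pair, add the oxygenated and deoxygenated signals to get HbT = HbO + HbR. These include myoglobin. Calculate SmO2 = 100 × HbO/HbT.
3. Define each person's fall as SmO2 during light exercise minus SmO2 at exhaustion. Rest is a poorer baseline because blood flow and possibly tissue geometry change once movement begins.
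4. Work out 100 × (HbT_long − HbT_short)/HbT_short. A positive result suggests that the deeper measurement reaches more hemoglobin-rich muscle below the fat.
5. Plot the falls against thickness and fit fall = a + b × thickness separately for each pair. Give b and its confidence interval. Smaller falls under thicker fat support dilution.
6. Examine whether sex or fitness could explain that relationship. Treat a flat slope as unresolved if your group is small or its thickness range is narrow.

In the paper, say that choosing between these separations made little difference. If the falls depend on thickness, add that they are probably attenuated, and include thickness when comparing individuals. If you cannot obtain thickness, state that fat's contribution is unknown.

Avoid converting your fit into a correction factor. The evidence for this effect is limited and correlational, and without a muscle-only reference you cannot establish how much desaturation was missed.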